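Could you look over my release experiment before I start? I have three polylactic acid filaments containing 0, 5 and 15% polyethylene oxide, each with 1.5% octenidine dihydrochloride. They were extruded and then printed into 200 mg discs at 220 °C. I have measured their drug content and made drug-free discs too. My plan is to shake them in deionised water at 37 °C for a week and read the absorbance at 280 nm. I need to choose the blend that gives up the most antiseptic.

A quick run in water could wrongly tell you that all three blends trap the drug. Heating to about 220 °C can leave octenidine poorly water-soluble though still active, so a blend may release almost nothing in water and nearly everything in surfactant.

First, put some drug powder through your extrusion and printing temperatures and times. Mix 20 g Tween 20 with 980 g water, and measure the heated powder's solubility in it at 37 °C. Use 20 mL per disc, or more if needed to reach 3 × drug load / heated-drug solubility.

Shake at 100 rpm and 37 °C. Sample at 1, 2, 4 and 8 hours, then daily, replacing each 1 mL with warm medium and counting the withdrawn drug in your totals. Use standards in each medium and your drug-free discs as blanks.

Run water and simulated wound fluid alongside, since Tween probably overstates delivery to tissue. High release only in Tween points to a limit set by the medium. Low release everywhere, with drug extractable from the spent disc, points to the polymer. The evidence is thin, so check the water solubility of your powder before and after heating.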